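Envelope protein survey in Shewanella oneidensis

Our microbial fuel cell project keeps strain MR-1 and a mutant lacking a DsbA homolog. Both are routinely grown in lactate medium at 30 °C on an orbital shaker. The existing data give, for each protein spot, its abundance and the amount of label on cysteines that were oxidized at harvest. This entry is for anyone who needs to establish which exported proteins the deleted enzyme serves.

A list drawn straight from the shaker data could omit true substrates. With oxygen plentiful, some proteins form disulfides unaided and look normal in the mutant, however closely aeration is matched.

1. Grow both strains in completely filled, sealed screw-cap tubes as well as in flasks. Restricting oxygen slows the competing oxidation.
2. Include fumarate in all cultures, because MR-1 needs another electron acceptor once oxygen runs out.
3. Use a small inoculum and read density from duplicate tubes. This dilutes previously oxidized protein and keeps air out of the samples.
4. While cells are still growing, uncap and immediately mix 1.8 mL with 200 µL of ice-cold 100% (w/v) TCA. Chill for at least 20 minutes before blocking, reducing and labeling. Acid halts thiol exchange.
5. Normalize to unaffected cytoplasmic proteins, then compare label per protein between strains within each growth condition, since sealing also changes metabolism. Pursue consistent drops of 1.5-fold or more.
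6. Check whether a known disulfide-bonded envelope protein loses extra label in the sealed mutant. The approach rests on limited E. coli evidence, and other DsbA homologs could compensate here.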